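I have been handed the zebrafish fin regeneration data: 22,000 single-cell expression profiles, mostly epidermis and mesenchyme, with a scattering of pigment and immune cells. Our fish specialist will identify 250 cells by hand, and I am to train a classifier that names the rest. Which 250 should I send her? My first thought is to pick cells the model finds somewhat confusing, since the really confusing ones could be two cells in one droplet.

I should remove doublets in a separate step, then send her the most uncertain cells. My first thought amounts to sampling near the 75th percentile of uncertainty, which on cleaned data tends to train a worse classifier than random picks. Perhaps that is because it misses the hardest cells while also giving up broad coverage, though that explanation is untested.

What do I need after filtering? First I need about 20 labeled starters, found by rotating through the expected fin types and taking the unused cell with the highest mean marker expression for each. Then I can fit a random forest on about 20 principal components and score every unlabeled cell by the entropy of its class probabilities, H = −Σ p log₂ p. She labels the top ten, I refit, and we continue to 250. She can reject anything suspicious individually.

I also want a running tally by type. If osteoblasts are unlabeled and resemble mesenchyme, the model could miscall them confidently, and they might never reach her.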